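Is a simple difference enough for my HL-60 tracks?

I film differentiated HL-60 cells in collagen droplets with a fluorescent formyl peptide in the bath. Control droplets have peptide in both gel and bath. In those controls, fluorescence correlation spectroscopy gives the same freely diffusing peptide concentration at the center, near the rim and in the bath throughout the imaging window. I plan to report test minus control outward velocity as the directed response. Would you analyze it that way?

Yes, I would. That calculation becomes doubtful when all you know is that equal amounts of attractant were added per volume of gel and bath. Collagen might adsorb some and leave a shallow outward gradient of free attractant. The control would then contain some real chemotaxis, which you would be taking away from your result.

Your spectroscopy settles this. You measured the freely diffusing peptide, across the droplet and over the period you analyze, and it is uniform. The control therefore gives you stimulated, moving cells with no free peptide gradient to follow.

For each condition, take r as distance from the droplet center and compute v = mean[r(t+Δt) − r(t)]/Δt. Use matching frame intervals and the same window after stimulation. Calculate v(test) − v(control) within each independent cell preparation, then give the mean difference and its confidence interval across preparations. Any small outward movement in your controls can reasonably be treated as background. Include the concentration measurements in your methods so readers can see why.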